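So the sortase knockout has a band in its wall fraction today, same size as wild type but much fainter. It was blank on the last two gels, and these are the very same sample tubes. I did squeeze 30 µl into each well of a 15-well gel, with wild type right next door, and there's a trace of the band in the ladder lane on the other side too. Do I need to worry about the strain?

No, this is almost certainly spillover from the wild-type lane. The same tubes were blank twice, and the trace in the ladder lane shows that sample strayed during loading. Thirty microlitres is at or beyond the capacity of most 15-well mini gels.

For a clean figure, rerun it this way:

1. Load 10 to 15 µl per well. If you need the full amount, concentrate the sample or use a 10-well, 1.5 mm gel.

2. Leave a lane containing only sample buffer between wild type and knockout.

3. Load the knockout first and wild type last, slowly and with fresh tips, then start the run promptly.

If the band persists in the knockout while the spacer lane is clean, you may have carried a little wild type into that tube, so use an untouched aliquot or make a fresh extract. Compare similar exposures, too. I'd only recheck the strain by PCR if a fresh, well-separated prep also showed the band.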